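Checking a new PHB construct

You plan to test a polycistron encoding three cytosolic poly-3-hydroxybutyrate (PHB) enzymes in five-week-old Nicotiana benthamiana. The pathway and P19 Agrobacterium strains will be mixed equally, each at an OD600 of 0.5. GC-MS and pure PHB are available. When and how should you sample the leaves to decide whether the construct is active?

Re-infiltrate the same leaves with an identical mixture on day 5 and harvest on day 13. This gives quantifiable PHB, whereas the customary harvest on days 3–5 can leave a working construct looking inactive. Evidence for that early blank is thin, so check a day-5 sample too. Keep both steps, because either may be responsible. Handle pathway-free controls identically and inspect for damage.

1. Extract 20–250 mg of leaf once with 4 mL methanol and twice with 4 mL ethanol, each for one hour at 55 °C.
2. Heat the residue in a sealed, pressure-rated tube for four hours at 100 °C with 500 μL chloroform, 1.7 mL ethanol, 0.2 mL HCl and 2 μL methyl 3-hydroxyvalerate as internal standard.
3. Cool, add 4 mL of 0.9 M NaCl, and silylate 25 μL of the lower phase.
4. Monitor m/z 189 for PHB and 203 for the standard, calibrating with pure PHB.

If every sample is blank, process a PHB-spiked leaf. Troubleshoot the assay if the spike is missed, and the construct if it is detected.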